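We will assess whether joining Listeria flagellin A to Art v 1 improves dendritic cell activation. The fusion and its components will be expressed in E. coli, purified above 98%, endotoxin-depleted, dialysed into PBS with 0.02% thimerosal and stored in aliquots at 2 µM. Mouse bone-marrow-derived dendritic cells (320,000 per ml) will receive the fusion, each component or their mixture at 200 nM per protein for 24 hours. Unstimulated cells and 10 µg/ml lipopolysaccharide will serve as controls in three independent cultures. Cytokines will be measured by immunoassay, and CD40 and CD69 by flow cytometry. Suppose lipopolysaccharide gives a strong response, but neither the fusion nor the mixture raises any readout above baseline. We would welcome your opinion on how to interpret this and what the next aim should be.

The obvious reading is that the cells are competent, since they respond to lipopolysaccharide, and that flagellin A fails to activate them whether fused or free.

That requires the protein-treated cells to be alive, and the storage buffer makes this unlikely. Going from 2 µM to 200 nM is only a tenfold dilution, leaving 0.002% thimerosal in the culture. This is 20 µg/ml, or roughly 50 µM, and the mixture could receive twice as much if made from two separate stocks. Thimerosal is a thiol-reactive organomercurial that kills mammalian cells at low micromolar concentrations over a day. Serum will bind some, but cannot be expected to protect against this dose. The lipopolysaccharide and unstimulated wells receive no storage buffer, so they cannot reveal the problem. Dead or poisoned cells would give just these flat cytokine, CD40 and CD69 results.

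The next aim should be to repeat the comparison with preservative-free proteins, sterile-filtered and frozen in aliquots. Fresh preparations are preferable to re-dialysis, because ethylmercury can remain bound to cysteines. Include a viability dye and cell counts, and test the old buffer at 10% by volume with and without lipopolysaccharide. I expect it to kill most cells and largely abolish that response.

Thimerosal toxicity is the interpretation to favour, and whether fusion improves activation remains untested.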